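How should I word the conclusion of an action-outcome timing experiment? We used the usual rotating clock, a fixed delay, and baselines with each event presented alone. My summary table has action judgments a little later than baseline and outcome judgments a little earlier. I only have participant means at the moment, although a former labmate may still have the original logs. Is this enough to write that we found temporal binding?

With that table, you can say only that the reports shifted. People occasionally report the event they weren't asked about, which drags each mean toward the other by roughly the error rate times the delay. Baseline subtraction leaves this intact, because baseline trials contain no second event to confuse.

Divide each inward shift by your delay. For instance, 6 ms over 200 ms would be 3%. If both ratios come to a few percent, state that occasional false reports could explain your result.

To go further, get those logs. Put all responses, including extreme ones, on an axis starting at the action. For each person, fix a normal distribution per event from the baseline mean and variance, adding the delay for the outcome. Fit a mixture giving weight 1 − p to the requested event and p to the other, with p common to both judgments. Compare its AIC with the null (p = 0) and with causal-inference models, in which signals are combined when they probably belong together. Differences under about 2.5 are inconclusive. A clear causal-inference win supports perceptual binding, though a mixture win doesn't rule it out.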